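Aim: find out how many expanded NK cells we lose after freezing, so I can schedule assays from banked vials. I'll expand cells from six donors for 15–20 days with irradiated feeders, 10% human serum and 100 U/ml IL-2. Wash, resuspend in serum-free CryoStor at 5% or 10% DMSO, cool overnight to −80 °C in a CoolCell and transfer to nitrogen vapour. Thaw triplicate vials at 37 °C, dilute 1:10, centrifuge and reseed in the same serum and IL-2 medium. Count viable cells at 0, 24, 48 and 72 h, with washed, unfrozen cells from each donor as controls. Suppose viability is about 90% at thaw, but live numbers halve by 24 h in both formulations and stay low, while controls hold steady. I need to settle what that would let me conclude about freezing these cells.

I could conclude that this freeze-thaw procedure costs about half of the reseeded NK cells within a day, at either DMSO concentration, and that viability at thaw overstates the usable yield.

Dye exclusion only shows that membranes are intact at that moment. Cells injured by freezing can pass that test and die over the following hours, which absolute live counts reveal.

Could the loss instead come from taking cytokine-dependent cells out of their expansion culture? The unfrozen cells were also washed and they held steady, and thawed cells return to the same serum and IL-2. Their extra time without either is brief or spent frozen, so withdrawal cannot reasonably explain a halving. Donor matching also excludes the cultures simply reaching the end of their expansion.

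For assays at 24 h, I'll thaw at least twice the live cells required, with extra for the loss measured between freezing and the 0 h count. Waiting until 48 or 72 h won't restore numbers, and either formulation will do for yield.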